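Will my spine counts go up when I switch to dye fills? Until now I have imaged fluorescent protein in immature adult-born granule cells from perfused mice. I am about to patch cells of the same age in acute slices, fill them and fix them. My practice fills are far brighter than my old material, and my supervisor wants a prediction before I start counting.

Plan for them to go down by about 45%. Multiply your perfused density, matched for age and layer, by 0.56. Brightness helps detection, but it cannot restore spines that may retract during slicing or filling. Although slicing can add spines to unpatched CA1 neurons, you shouldn't extend that to your cells.

Groups seem to drop proportionally, so treatment ratios should travel better than absolute counts. Never pool the preparations. The evidence is limited, so check the multiplier by dividing mean filled density by mean perfused density in your own pilot.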